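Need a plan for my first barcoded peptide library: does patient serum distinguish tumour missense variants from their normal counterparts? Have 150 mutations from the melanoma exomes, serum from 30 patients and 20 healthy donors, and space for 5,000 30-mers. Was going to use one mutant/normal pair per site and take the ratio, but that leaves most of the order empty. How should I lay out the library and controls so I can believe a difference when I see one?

Fill the space with repeated comparisons, because a single pair can differ through peptide context or barcode effects alone. Place each mutation at five positions, say 5, 10, 15, 20 and 25, each with an exactly matched normal peptide in native sequence. Three DNA encodings apiece brings you to 4,500.

Use the remainder for 300 random negatives, 100 common viral epitopes and 50 pairs carrying substitutions absent from your tumours. Run sera in duplicate, mix patients and donors across plates, include beads-only wells and sequence the input.

Flag mutations that add or remove a lone cysteine, which can lower enrichment even outside the epitope and mimic discrimination. To check this in serum, make some control pairs place cysteine or serine beside viral epitopes.

Compare input-normalised ratios only where at least one partner clearly exceeds background. Believe differences that repeat across encodings and at least two neighbouring positions, and exceed those in healthy donors and patients lacking that mutation. Confirm hits by ELISA, competing with each soluble peptide.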